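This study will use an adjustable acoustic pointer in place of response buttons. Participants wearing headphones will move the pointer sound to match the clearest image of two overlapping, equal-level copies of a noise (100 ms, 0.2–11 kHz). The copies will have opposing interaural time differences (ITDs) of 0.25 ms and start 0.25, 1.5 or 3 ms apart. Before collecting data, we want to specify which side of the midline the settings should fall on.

We will inspect level differences over the entire spectrum, because one band can favor the lag while participants hear the lead. Agreement across frequencies likely explains lag reports at the shortest delay.

Unweighted ITDs miss the overlap's bias at longer delays, so we will emphasize rising envelopes. In each band from 0.2 to 1.5 kHz, instantaneous ITDs will receive the weight 1/(1+exp(−z)), multiplied across ears, with z the standardized envelope derivative. The pooled histogram's shift will predict side but not angle.

We will register lagward settings at 0.25 ms and mostly leadward settings otherwise.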